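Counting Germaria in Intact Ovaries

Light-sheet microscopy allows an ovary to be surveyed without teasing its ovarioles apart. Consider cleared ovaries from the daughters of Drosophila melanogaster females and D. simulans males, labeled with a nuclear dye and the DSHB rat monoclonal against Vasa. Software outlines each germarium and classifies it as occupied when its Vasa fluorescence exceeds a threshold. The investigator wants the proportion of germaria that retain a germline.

No threshold can recover cells that the antibody leaves unlabeled. This monoclonal binds the melanogaster protein and not its simulans counterpart, yet hybrids may show only simulans Vasa from the germarium through stage 3. The software can therefore classify nearly every occupied germarium as vacant. Label instead with an anti-Vasa verified on germaria of each parent species, set the threshold on hybrid germaria, and divide positive germaria by all those examined. Because the expression pattern is not established across strains, compare both antibodies in a doubly labeled sample.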